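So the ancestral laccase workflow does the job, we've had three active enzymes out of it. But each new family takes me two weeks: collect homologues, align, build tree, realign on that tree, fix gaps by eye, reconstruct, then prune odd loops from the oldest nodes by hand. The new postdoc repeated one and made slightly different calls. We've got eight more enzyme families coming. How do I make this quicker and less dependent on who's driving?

I'd script the routine steps and replace the hand editing with explicit indel rules, since that's where you and the postdoc are most likely to diverge.

Use Snakemake with fixed software versions to collect homologues, cluster at about 90% identity, drop fragments, align with MAFFT L-INS-i and build the tree in IQ-TREE. After rooting, reconstruct with GRASP, which infers indels as well as residues.

Test whether realigning on the tree earns its place. It can reinforce that tree's groupings, and if it spreads divergent loops over extra columns, it may be creating the insertions you later prune. In divergent, gappy families, even a correct guide tree can worsen the oldest nodes with PAGAN or Clustal Omega, though it tends to help PRANK. Run your three successful families with and without realignment, comparing unedited ancestors, especially the oldest, with the enzymes that worked.

As a starting rule, keep a segment when its probability of presence exceeds 0.5 or parsimony supports it. Have the script flag ancestors outside the modern length range, insertions within helices or strands, and new loops with low AlphaFold confidence. Review only those flags and the rooting, log every override, and order both versions when a loop is a toss-up.

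Before starting the eight, both of you should run one family independently and turn any disagreements into rules. Expect a week or two of setup, then aim for a couple of days' hands-on work per family.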